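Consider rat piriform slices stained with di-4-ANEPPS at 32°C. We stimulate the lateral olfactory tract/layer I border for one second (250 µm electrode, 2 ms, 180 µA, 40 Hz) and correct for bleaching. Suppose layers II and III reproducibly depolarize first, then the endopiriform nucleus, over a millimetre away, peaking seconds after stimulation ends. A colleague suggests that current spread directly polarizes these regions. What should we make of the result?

Your colleague's idea makes predictions about both distance and timing. A 250 µm electrode delivering 2 ms pulses at 180 µA could directly excite nearby cells, including some in layer II, so the earliest local response needn't be purely synaptic. However, the field falls steeply with distance, and passive polarization follows each pulse and decays with the membrane time constant, roughly tens of milliseconds. To explain the endopiriform response, it would have to be substantial over a millimetre away and keep growing for seconds after the current stops. Passive spread cannot do that.

The dye deserves a thought too. Fast voltage dyes were developed on preparations such as squid axon and model membranes, where the signal comes from a defined membrane and the optics stay stable during a brief measurement. A slice only approximates those conditions, because glia also stain and activity can alter light scattering over seconds, which bleaching correction won't remove. These effects could contribute to the size and tail of the late signal. But they follow local activity, so a distinct, delayed endopiriform response would still indicate recruitment there. The tissue also has the means to produce one, since piriform cortex projects to the endopiriform nucleus, whose excitable, recurrently connected neurons can sustain activity after a train.

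I would read the result as activity propagating from layers II and III into the endopiriform nucleus, where it builds and outlasts the stimulus. Current spread may help start the response near the electrode, but it doesn't explain the sequence or the late peak. Describe the signal as a population response, without equating its peak with peak firing. If your colleague wants a direct demonstration, CNQX plus APV should abolish the delayed deep response while leaving any direct, stimulus-locked signal near the electrode.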